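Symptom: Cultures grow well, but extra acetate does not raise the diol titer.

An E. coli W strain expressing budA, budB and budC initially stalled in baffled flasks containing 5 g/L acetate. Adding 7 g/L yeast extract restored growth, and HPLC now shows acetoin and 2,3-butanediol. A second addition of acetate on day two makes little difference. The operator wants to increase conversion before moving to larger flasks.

Likely cause: The extract is supplying most of the product. A flask without acetate will confirm this if it reaches a similar titer. Subtracting that titer corrects the reported yield, but conversion stays poor until the medium changes.

Remedy:

1. Replace the extract medium with well-buffered mineral medium containing trace metals, 5 g/L acetate and 1.15 g/L monosodium aspartate monohydrate. Give aspartate only at the start. Asparagine also works, whereas glutamate and succinate are poor replacements.

2. Supply these vitamins per liter: 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate.

3. Prefer a host without ldhA and adhE, however well aerated the flasks are. Inoculate washed cells at OD600 0.5 and incubate at 30°C.

Verification: Total both diols, subtract the total from a matching acetate-free flask, and divide by acetate used. Expect around 0.05 g/g. Why aspartate helps is unknown, and some strains grow without it, so check several doses, including none. Halving it can almost stop a dependent strain from growing.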